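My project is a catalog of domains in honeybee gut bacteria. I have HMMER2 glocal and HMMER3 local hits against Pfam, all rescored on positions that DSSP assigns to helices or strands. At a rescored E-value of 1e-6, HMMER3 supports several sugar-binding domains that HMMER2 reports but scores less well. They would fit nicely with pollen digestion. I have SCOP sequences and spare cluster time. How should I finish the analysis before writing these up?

Hold those assignments until you know what 1e-6 means for each program. On fold-critical scores, incorrect HMMER3 hits tend to appear stronger than incorrect HMMER2 hits, so the smaller number alone adds little assurance.

Start by listing every Pfam model corresponding to each SCOP superfamily, as there are usually several. Set some superfamilies aside. Search the remainder against all of Pfam with both programs, rescore as before, and call matches to unlisted models negatives.

Next, plot for each program the proportion of its reported negatives passing each E-value, and select cutoffs at the same proportion. To admit about one in a hundred, starting guesses are 1e-6 for HMMER2 and 1e-9 for HMMER3. Leaving HMMER3 at 1e-6 could admit nearer one in ten. These guesses may not transfer, so let your curves decide.

Then test sensitivity and errors on the reserved superfamilies, examine high-scoring negatives for shared structure, and record counts alongside proportions. Write up the sugar-binding domains that survive the relevant program's cutoff, noting how much of the model each covers.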